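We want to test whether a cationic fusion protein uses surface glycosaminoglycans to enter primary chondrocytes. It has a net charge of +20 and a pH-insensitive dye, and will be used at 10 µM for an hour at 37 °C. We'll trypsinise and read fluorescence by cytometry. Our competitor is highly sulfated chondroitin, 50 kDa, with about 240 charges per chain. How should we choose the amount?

Quenching in acidic endosomes is the familiar worry with this readout, but your dye is insensitive to pH. What matters more is that one molecule of competitor can capture many of the protein. Whenever there is too little of such a polymer to go round, it may draw its partners into aggregates, and these can be easier for cells to take up than single molecules.

Dividing 240 by 20 gives a rough capacity of twelve proteins per chain. Sites would then match your protein at 0.83 µM chains, or about 40 µg/mL. Below that, cells might get brighter, and you could mistakenly decide that surface sugars are irrelevant.

Both long heparin and highly sulfated chondroitin can increase homeodomain uptake at low doses and inhibit it at high ones. With heparin the gain can be severalfold, probably from endocytosis of large complexes. Your protein may not cluster at all, and low-dose heparin inhibits another cationic peptide, so this needs checking across a range.

Try 0, 4, 12, 40, 125 and 400 µg/mL. Use 125 as the starting point for a competition control, since it offers about three sites per protein. Run dynamic light scattering on protein alone and on a low and a high dose, and don't clarify the mixtures before adding them. Where uptake rises, repeat with and without competitor at 4 °C, and try short fragments at 37 °C. Put the rise down to aggregate endocytosis if particles accompany it, cold reverses it and short chains fail to reproduce it.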